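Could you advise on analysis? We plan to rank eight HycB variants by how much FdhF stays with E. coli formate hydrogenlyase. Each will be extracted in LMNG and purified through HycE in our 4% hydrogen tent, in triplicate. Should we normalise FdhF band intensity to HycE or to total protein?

Before choosing a denominator, consider that you're scoring a delicate association after a workup. Workups can dislodge partners regardless of the variable being tested. Precipitating and unfolding certain proteins, for example, impairs their import into mitochondria, probably by removing attached helpers.

If your workup dislodges FdhF even from wild type, you'll be ranking traces, and disruptive variants will look no different from harmless ones.

That is what to expect in the tent. It preserves hydrogenase activity but leaves next to no FdhF, for reasons not yet established. Aerobic purification keeps partial occupancy, although the [NiFe] site suffers. Work in air from lysis onward, and first confirm a measurable FdhF band with wild type. Then run the triplicates with matched buffers and divide FdhF by HycE.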